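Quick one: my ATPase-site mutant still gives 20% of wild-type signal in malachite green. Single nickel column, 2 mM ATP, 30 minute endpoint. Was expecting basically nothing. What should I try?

I'd suspect a co-purifying ATPase, which is common after one nickel column, or background phosphate. Try these in order, quickest first.

1. Run ATP without enzyme and enzyme without ATP. Just 1% hydrolysis gives 20 µM phosphate, so use fresh ATP, subtract blanks and keep development times identical, since the acidic reagent hydrolyses ATP.

2. Take a time course at several enzyme concentrations. If wild type has plateaued or saturated the dye, that 20% is inflated.

3. Add size exclusion and assay across the fractions. Activity that doesn't track your protein is contamination. Washing the nickel column with 5 mM Mg-ATP helps remove chaperones.

If activity still tracks your protein, it may be real, as single mutants can be leaky. Compare a Walker A/Walker B double mutant, if applicable, purified on fresh resin.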